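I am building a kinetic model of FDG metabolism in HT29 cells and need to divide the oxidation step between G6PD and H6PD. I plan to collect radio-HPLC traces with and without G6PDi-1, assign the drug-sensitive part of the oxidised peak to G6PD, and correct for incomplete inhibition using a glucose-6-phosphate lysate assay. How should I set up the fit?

Change the inputs before fitting, because that subtraction could give G6PD a negative rate. In intact HT29 cells, G6PDi-1 and DHEA increase both FDG uptake and the oxidised fraction. Yet G6PD helps make those products: without drugs, its knockdown lowers the fraction by about two thirds, while H6PD knockdown has little effect. A lysate correction cannot rescue the fit, since it may not even have the right sign.

1. Transfect separate cultures with 12.5 nM siRNA pools against G6PD or H6PD, alongside a non-targeting pool.
2. Confirm depletion by immunoblot. At 72 h, label for 1 h without inhibitor, starting with 1 g/L glucose.
3. Record uptake per cell and oxidised-product counts divided by total counts in the trace.
4. Findings vary between labs, so also compare 50 µM G6PDi-1 with vehicle in your own intact cells. If the fraction rises, it cannot measure inhibition there, though the drug may still be inhibiting.

Treat the drug data as a separate condition, and constrain the enzyme contributions with the knockdowns.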